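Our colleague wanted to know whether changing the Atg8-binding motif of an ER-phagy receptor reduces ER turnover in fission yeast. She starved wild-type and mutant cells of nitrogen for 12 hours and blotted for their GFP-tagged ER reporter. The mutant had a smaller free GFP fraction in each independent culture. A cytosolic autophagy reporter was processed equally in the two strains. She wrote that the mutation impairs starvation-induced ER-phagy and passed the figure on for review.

Her conclusion is supported, and the blot was a suitable way to reach it. Free GFP reflects both arrival in the vacuole and digestion there, so it becomes misleading when the samples differ in their ability to digest. That is a real concern when DTT is ranked against starvation. DTT can suppress vacuolar proteolysis and leave delivered reporter uncut, and such a comparison needs imaging or counts of cargo-containing autophagosomes.

Here, both genotypes underwent the same starvation, with no DTT involved. Their equal processing of the cytosolic reporter also indicates that the mutant's vacuoles digest what they receive. Less cleavage of the ER reporter can therefore be read as less ER delivered.

She should finish the analysis in the ordinary way, dividing free GFP by the sum of free and full-length signal in each lane and plotting the independent cultures for each genotype. The cytosolic reporter belongs in the same figure. She has no need of a fusion mutant or electron microscopy to make this claim.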